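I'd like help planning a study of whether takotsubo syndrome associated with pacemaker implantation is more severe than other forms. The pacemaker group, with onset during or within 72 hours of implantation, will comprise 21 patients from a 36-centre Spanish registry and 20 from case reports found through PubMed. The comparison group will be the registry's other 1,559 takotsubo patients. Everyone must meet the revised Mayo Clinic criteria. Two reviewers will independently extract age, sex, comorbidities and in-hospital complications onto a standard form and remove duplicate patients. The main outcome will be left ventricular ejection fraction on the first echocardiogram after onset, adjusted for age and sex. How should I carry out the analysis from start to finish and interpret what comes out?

Let's start with where the patients come from. Case reports supply 20 of our 41 pacemaker patients and none of our comparators. Dramatic cases are more likely to be written up, and neither Mayo criteria, duplicate extraction nor adjustment for age and sex removes that selection.

How much could it matter? If published cases have ejection fractions 5 to 10 points lower, a plausible rough guess, our pooled mean falls by about 2.5 to 5 points. Assuming a standard deviation near 12, our 95% interval is roughly ±4 points. So selection alone could produce a significant, clinically interesting difference. Using only the 21 registry patients widens that to about ±5, a small price.

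We also have timing to consider. Function recovers over days to weeks, so prompt scanning after implantation could catch lower values, and ventricular pacing can itself shave off a few points. We should record both.

So we first fix the protocol, confirm eligibility, remove duplicates and tabulate the three groups separately, including missing data. Our primary analysis regresses ejection fraction on pacemaker association, age and sex in the 21 versus 1,559 registry patients, allowing for centre. We then check sensitivity to echo timing and pacing, and report complications descriptively. The published cases form a separate series, with pooling only as a sensitivity analysis.

A deficit within the registry would support worse acute function, though not causation. A deficit appearing only after pooling, with lower values in the reports, points to publication selection. A null result leaves differences of a few points unresolved.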